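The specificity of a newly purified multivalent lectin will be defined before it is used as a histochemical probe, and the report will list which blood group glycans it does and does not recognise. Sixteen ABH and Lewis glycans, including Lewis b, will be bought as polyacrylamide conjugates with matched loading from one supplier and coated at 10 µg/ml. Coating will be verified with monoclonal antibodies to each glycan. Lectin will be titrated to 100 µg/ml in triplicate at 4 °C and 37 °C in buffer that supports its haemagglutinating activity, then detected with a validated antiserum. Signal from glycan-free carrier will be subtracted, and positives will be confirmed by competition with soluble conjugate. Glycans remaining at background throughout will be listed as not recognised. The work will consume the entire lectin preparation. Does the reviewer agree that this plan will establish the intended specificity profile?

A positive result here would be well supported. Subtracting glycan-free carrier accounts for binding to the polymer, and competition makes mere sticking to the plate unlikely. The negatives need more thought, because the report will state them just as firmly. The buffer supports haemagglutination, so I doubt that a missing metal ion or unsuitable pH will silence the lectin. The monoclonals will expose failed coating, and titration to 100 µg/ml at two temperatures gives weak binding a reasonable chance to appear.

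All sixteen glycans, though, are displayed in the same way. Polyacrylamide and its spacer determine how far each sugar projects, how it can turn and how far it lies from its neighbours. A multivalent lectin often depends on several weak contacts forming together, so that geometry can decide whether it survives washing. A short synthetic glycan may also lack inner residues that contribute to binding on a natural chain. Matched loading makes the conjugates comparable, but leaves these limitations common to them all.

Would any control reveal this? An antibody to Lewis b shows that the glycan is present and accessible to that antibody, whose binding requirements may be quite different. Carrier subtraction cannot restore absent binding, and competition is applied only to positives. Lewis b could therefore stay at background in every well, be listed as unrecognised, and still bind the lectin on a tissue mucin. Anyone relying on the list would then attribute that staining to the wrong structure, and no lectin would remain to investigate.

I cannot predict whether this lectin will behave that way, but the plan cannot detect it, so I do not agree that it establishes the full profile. A second presentation has to be fitted in before the preparation is spent, so where can lectin be saved without weakening the negatives? Both temperatures should stay, because a weak interaction may survive washing at 4 °C and be lost at 37 °C. The intermediate dilutions contribute much less to a list of what binds, since a glycan that is silent at the highest concentration is unlikely to appear at a lower one.

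I would therefore buy the glycans on human serum albumin as well, with extended chains where available, and screen both carriers side by side at 100 µg/ml lectin and at both temperatures. Each would be coated at 10 µg/ml, verified with the monoclonals and corrected against its own glycan-free carrier. Titration and competition can then be reserved for the positives.

Reproducible, specific binding on either carrier would count as recognition, with the carrier and temperature named, because I have no grounds to think either format is generally better. A glycan available in only one form would remain unresolved if negative. I would report no detectable binding only for those that fail on both carriers at both temperatures.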